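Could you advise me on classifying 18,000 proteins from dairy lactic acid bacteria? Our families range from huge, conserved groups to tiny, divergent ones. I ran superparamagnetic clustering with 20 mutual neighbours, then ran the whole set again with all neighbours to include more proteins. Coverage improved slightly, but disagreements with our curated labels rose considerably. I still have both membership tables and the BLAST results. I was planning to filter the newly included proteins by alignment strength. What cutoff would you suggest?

What stands out is that you ran the whole set again. Your established clusters received new edges too, so their members may account for most of the increase. The newcomers could be largely correct, in which case filtering them would sacrifice coverage and repair little.

Before choosing any cutoff, divide the proteins into shared, gained and lost sets. The change in error count equals the change among shared proteins, plus errors among gained ones, minus the old errors among lost ones. There is little evidence on how consistently the shared set dominates, so let your tables decide.

Then rebuild so that later rounds cannot disturb earlier placements:

1. Keep BLAST pairs with E no greater than 0.1, using −1/log10(E) as the distance.
2. Set the neighbour limit, K, to 2 and use 20 spin states. Raise temperature from near zero by 0.01 until nothing remains clustered. Give each step 200 iterations, continuing from the last configuration, and link neighbours with spin correlations over 0.5. Try finer steps to confirm stability.
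3. Across all temperatures, pick the clusters that melt without separating into two or more groups of at least three.
4. Lock those memberships. Keep one representative from each, choosing the protein with the least total distance to its fellow members.
5. Run the representatives and everything unassigned at K=6. Repeat the cycle at 20, 64 and all neighbours, always scoring a representative by its first assignment.

After each round, take clusters containing at least four annotated proteins and assign the label shared by half or more of them. Count true positives, false positives and false negatives, then compare coverage and (FP+FN)/(TP+FN) with your fixed-K runs. Quote sensitivity twice, once treating unclustered proteins as misses and once omitting them. Stop when the additions fall below your accuracy needs.

Expect several percent more coverage than a small fixed K provides, though not necessarily better accuracy. Inspect the early clusters carefully, because their mistakes will be locked in too.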